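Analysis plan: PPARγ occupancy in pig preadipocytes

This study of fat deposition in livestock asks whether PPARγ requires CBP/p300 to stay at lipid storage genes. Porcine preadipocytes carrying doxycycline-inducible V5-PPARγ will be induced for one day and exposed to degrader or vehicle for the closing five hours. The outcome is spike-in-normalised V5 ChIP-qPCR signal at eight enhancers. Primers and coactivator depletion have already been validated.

The primary comparison will use cultures with equal nuclear V5-PPARγ. Short CBP/p300 depletion may increase transgene expression, allowing additional protein to offset poorer binding, which spike-in scaling cannot correct. Because evidence for this increase is limited to one cell line, we will first quantify nuclear V5 by immunoblot under the planned schedule. If the arms differ, we will titrate doxycycline in degrader cultures to reach the vehicle level, then reconfirm agreement in each ChIP harvest. Signal will not be divided by abundance, as binding may be nonlinear. Unchanged enrichment from unmatched cultures will be considered inconclusive.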